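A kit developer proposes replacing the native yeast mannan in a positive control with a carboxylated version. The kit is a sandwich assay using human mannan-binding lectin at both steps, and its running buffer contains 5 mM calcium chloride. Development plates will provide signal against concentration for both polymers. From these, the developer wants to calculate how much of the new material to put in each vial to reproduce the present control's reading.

A reading requires capture and detection, both in buffer. Write the blank-corrected responses as N(c) for native and X(c, Ca) for carboxylated mannan. Between 5 and 100 mM calcium, N is unchanged, whereas X rises but remains below N. The replacement concentration c′ solves X(c′, Ca) = N(c), so it depends on calcium. One buffer cannot show this.

Measure both curves at 5, 30 and 100 mM calcium chloride, each held throughout the assay with its own blanks. Dilute from 100 to 0.78 ng/mL or lower, since the equation has no unique solution at saturation.

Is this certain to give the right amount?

No. The direction of the calcium effect is established, but limited evidence leaves its size uncertain, so confirm the match with your own batch. Its cause is also unsettled, and high calcium cannot be assumed more truthful.

A concentration calculated at 100 mM would leave the control reading low in the kit. Report the full series, noting the buffer dependence, and set the fill from the 5 mM curves.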